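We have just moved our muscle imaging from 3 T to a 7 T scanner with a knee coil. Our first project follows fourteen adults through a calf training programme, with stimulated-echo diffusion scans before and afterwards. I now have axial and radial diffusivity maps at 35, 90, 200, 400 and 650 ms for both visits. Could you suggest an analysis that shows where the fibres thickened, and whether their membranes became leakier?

Spend most of your effort on D0, the free diffusivity in the random permeable barrier model. Borrowing axial diffusivity for it probably overshoots, making fibres appear thinner and leakier. The usual correction is about 0.9, but that rests on one scanner without histology, so derive your own.

For each scan, average radial diffusivity across a large muscle and freely fit D0, membrane time scale τ and membrane density ζ. Divide D0 by axial diffusivity averaged over 90–650 ms. Multiply each scan's axial average by the cohort ratio to fix its D0.

Restrict τ around your regional values, using 350–750 ms only if they agree. Search 100 random dictionaries of 1,000 curves per voxel (ζ 0.1–3, independent noise matching your scans), keeping the median of the winners. Map diameter as 2√(D0·τ)/ζ.

Check that any thickening survives ±10% shifts in D0 and appears in the regional free fits. Compare histograms with random draws too, because those already give believable sizes.

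Leave leakiness unanswered. Permeability, √(D0/(4τ)), will largely repeat the constraints you supplied.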